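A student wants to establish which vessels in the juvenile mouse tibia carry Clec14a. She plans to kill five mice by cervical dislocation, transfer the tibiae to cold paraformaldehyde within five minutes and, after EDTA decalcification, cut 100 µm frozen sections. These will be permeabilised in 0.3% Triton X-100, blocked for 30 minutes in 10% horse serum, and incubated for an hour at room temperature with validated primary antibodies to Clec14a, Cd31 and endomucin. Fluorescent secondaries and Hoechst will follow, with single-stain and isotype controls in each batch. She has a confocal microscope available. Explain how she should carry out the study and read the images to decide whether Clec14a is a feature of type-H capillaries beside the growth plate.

If this study misled despite clean controls, the likeliest cause would be incomplete antibody penetration. An hour is short for a 100 µm section, and isotype and single-stain controls do not establish that all three antibodies reach equal depths. A deep vessel reached by the Cd31 and endomucin antibodies alone would appear falsely Clec14a-negative.

To change the conclusion, however, labelling would have to be too shallow to sample capillaries, or different regions would have to be compared at different depths. Decalcified, permeabilised cryosections are fairly porous, with many vessels opening onto the cut face. Even roughly 20 µm of good labelling would include many capillary walls, and confocal stacks reveal where staining fades. Penetration is therefore more likely to limit usable depth than to reverse the answer. The five minutes before fixation are unlikely to cause appreciable antigen loss.

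She can proceed as planned, cutting longitudinal sections through the growth plate, metaphysis and diaphysis, and collecting sequential-channel z-stacks at fixed, unsaturated settings. Each channel should be inspected against depth, and measurements confined to matched, evenly labelled planes. Longer incubation is needed only if that zone proves too thin. Type-H vessels should be outlined without reference to Clec14a, as the Cd31-high, endomucin-high columns and arches beside the growth plate, with the dimmer diaphyseal sinusoids and Cd31-positive, endomucin-negative arteries classified separately. For each mouse, she should record background-corrected Clec14a intensity and the fraction of positive vessels in each class, confirming endothelial localisation in single optical sections.

Consistent signal above control levels in those columns and arches would establish Clec14a as a feature of type-H capillaries. Weaker sinusoidal staining would indicate enrichment, whereas similar staining would mean that it is shared with other bone endothelium.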